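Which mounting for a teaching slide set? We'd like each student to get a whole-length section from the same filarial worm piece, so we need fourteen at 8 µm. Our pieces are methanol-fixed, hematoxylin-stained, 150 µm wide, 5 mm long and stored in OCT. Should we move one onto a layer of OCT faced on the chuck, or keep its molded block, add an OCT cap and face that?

Best answer. Both routes give you a flat face, but only one makes it before the specimen's position is decided. That order matters for anything long and fine. Flatten the surroundings afterwards and the object keeps its original pitch or bend. Rest it on a surface that the tool has cut, and it follows the tool's path.

Fourteen sections need 112 µm of your 150 µm, leaving 38 µm to spare. Across 5 mm, less than half a degree consumes that. The capped block might happen to be level, but at 1° only about eight students would get a whole-length section.

So move the worm, and don't count on it having frozen parallel to the mold bottom. Cut the plain OCT layer until you have a complete flat area larger than the piece. Lock the head and mark the chuck's rotation. Dig out the worm cold, following the stain, and take off as much old OCT as possible. Lay it so that it touches everywhere, letting it soften slightly if curved, then cover with chilled OCT and freeze straight away. Retract the head, reseat on your mark and wait for the temperature to equalise. Practise on a spare, and collect from the first hint of tissue, as about 18 sections is your ceiling.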